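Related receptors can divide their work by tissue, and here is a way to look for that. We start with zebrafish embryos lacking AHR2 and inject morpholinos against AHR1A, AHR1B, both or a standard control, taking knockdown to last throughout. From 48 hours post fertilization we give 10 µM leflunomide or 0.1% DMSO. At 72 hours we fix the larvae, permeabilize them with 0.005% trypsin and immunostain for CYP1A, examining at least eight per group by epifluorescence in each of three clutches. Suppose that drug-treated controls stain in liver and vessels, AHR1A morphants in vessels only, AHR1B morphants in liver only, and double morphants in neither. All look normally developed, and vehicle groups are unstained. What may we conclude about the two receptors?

I picture the larva meeting leflunomide at 48 hours, with blood circulating and its liver bud beginning to grow. By 72 hours that liver is still small, so I wonder whether an unstained one could simply lack responsive hepatocytes. But the treated controls show that hepatocytes are present, inducible and visible at this age. The AHR1B morphants also stain there, so injection and morpholino exposure do not generally prevent this. The AHR1A morpholino would have to remove or severely delay the liver selectively, across three clutches, in otherwise normal larvae. Gross appearance cannot exclude that, but it is much less likely than loss of induction through a receptor known to regulate CYP1A.

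Could poor drug uptake or antibody access produce the pattern? Each single morphant retains staining in one tissue, and all receive the same trypsin treatment. A handling failure would hardly give reciprocal losses that follow the morpholino and combine in the double.

I conclude that, without AHR2, leflunomide induces CYP1A through AHR1A in the liver and through AHR1B in the vessels, with neither detectably substituting for the other. This supports a division of work by tissue at this stage, though it does not establish direct drug binding or their shares when AHR2 is present.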